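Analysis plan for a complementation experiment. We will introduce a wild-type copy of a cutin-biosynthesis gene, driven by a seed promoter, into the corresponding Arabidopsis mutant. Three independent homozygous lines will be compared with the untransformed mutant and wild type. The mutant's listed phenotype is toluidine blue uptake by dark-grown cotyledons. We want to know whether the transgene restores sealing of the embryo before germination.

The listed phenotype comes from seedlings, so there may be no detectable embryonic leak to rescue. Leaky seedlings follow roughly wild-type embryo staining in one Arabidopsis cutin-biosynthesis mutant, and possibly others.

Our primary outcome will therefore be toluidine blue uptake by about 30 dissected, fully expanded, immature embryos per line, with ale1-4 as a leaky control. Stages will be matched, because wild-type uptake falls from mid torpedo onward. We will claim embryonic rescue only if untransformed mutant embryos stain more than wild type and the transgene removes that difference.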